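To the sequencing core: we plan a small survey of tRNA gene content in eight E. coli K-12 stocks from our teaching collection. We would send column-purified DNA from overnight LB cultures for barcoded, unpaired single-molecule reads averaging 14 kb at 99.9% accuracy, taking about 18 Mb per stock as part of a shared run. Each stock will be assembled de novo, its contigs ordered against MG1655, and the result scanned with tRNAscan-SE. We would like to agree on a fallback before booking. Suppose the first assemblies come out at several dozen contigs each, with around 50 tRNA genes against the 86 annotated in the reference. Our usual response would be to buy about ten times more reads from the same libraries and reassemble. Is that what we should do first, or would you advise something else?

Eighteen megabases over a 4.6 Mb genome is only about fourfold coverage, from roughly 1,300 reads. Random sampling at that depth predicts a few dozen gaps, so the contig count is just what I would expect from too little data.

Could repeats be responsible, so that more reads would not help? The rRNA operons are about 5 kb and the tandem tRNA arrays much shorter, so accurate 14 kb reads should span both without pairing. Errors at 0.1% would touch few genes of about 76 bases, and rarely hide one. Overnight cultures should have little replication bias, and column shearing is no obstacle if the reads reach the stated length. Real loss of some 36 tRNA genes in every K-12 stock is implausible.

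The size of the deficit makes me pause, though. Only about 2% of the genome should be entirely unread, yet about 40% of the genes are missing. However, roughly a quarter of the genome would have fewer than three reads, and assemblers often discard such thinly supported sequence. Because tRNA genes cluster, one lost region can also remove several. Low depth can therefore plausibly explain both symptoms.

I would still be supposing that the genes are missing from the assemblies, when they might be dropped during ordering or overlooked by the scan. Deeper sequencing could then give beautiful contigs and another wrong count. Passing the MG1655 sequence, cut into similar pieces, through the same ordering and scan would test that in minutes. It should return close to 86.

I would keep the usual fallback, running that free control beforehand. Buy ten times more reads from the same libraries and reassemble. At about fortyfold coverage, I am quite confident of complete or nearly complete chromosomes and counts near the reference.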